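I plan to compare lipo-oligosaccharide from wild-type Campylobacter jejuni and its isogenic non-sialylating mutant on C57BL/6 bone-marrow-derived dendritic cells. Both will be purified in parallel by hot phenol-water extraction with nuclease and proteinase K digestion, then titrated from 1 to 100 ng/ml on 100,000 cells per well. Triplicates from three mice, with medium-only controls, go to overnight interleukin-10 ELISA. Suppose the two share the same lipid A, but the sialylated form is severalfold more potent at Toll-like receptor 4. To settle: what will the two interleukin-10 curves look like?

Let's start by counting molecules. At roughly 4 kDa, 1 to 100 ng/ml of lipo-oligosaccharide is about 0.25 to 25 nM. In an assumed 200 µl well, even the lowest dose supplies about 300,000 molecules per cell, against perhaps thousands of Toll-like receptor 4 complexes, so we are unlikely to run short of ligand. Sialic acid adds only around a tenth to the mass, far too little to offset a severalfold potency advantage.

Could we saturate both curves and lose the difference? For that, even the weaker mutant preparation would have to be nearly maximal at 1 ng/ml. But much of the material sits in aggregates and needs delivery through CD14, and interleukin-10 generally takes stronger stimulation than tumour necrosis factor or interleukin-6. We would roughly expect the rising portion to fall between a few and a few tens of ng/ml, so saturation should affect only the top doses.

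Next, will we have enough to measure? Overnight allows ample time for secretion, and roughly a hundred to a thousand pg/ml at higher doses compares well with an ELISA floor of a few tens. We may lose the lowest dose in background, but hardly the whole curve.

So we should see two rising curves, with the sialylated wild type shifted severalfold to the left. It will leave the medium-only baseline first and give more interleukin-10 at matched doses, most clearly in the middle of the range. The mutant should need severalfold more material for the same response, with the gap narrowing near 100 ng/ml if both approach their plateau.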